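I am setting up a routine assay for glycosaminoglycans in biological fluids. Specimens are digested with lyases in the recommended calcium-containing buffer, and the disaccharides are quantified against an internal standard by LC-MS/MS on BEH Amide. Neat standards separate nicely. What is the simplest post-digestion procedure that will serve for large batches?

Keep one step that looks dispensable, which is adding EDTA after the incubation. Although heat is enough to kill the lyases, the column reportedly deteriorates fast without the chelator. Isomers then run together and can bias concentrations upward, however good your neat standards looked.

Aim for 2.5 mM, using added volume = digest volume × 2.5 / (stock mM − 2.5). Make sure that this is more than the calcium and magnesium present, counting what the specimen brings.

For unknowns, calibrators and blanks alike, follow with sealed heating (95 °C, 10 minutes), centrifugation (about 3,400 × g, 5 minutes) and filtration through a 30 kDa plate. Buy regenerated cellulose to avoid the polymer background that polyethersulfone and polypropylene can introduce. Finish in glass inserts with equal parts filtrate and acetonitrile.

Condition the column with processed matrix, then chart a control's retention, widths and resolution in every batch. That check matters because the protection is anecdotal and calcium's involvement is assumed. The procedure has been qualified only for cerebrospinal fluid, so other fluids need their own validation.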